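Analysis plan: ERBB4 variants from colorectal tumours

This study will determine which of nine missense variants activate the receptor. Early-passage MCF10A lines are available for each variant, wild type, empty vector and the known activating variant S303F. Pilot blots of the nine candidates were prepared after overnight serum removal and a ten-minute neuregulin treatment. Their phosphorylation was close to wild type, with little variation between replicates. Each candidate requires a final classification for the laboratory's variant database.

The primary endpoint will be ERBB4 phosphorylation after eight days of EGF deprivation. Pilot matches will not support negative calls, because acute stimulation can miss activity that appears under the conditions used to assess growth.

After expression is verified, all lines will be seeded sparsely in complete medium. One day later, on day 0, they will be washed into medium containing 10% serum and all supplements except EGF. Identically fed arms will receive either no ligand or continuous neuregulin-1β at 50 ng/mL.

Day 8 phospho/total ERBB4 will be divided by the wild-type value from the same arm, with total receptor and a loading control reported alongside. Growth in matching media, starting from 2,000 cells per well in 96-well plates, will be expressed as day 8/day 0 viability and normalised to wild type.

Reproducibly elevated phosphorylation will define activation, with increased growth as support. Evidence for this schedule is thin and fixes neither an optimal duration nor a cutoff, so negatives will be considered uninformative in any run where S303F fails to exceed wild type. Remaining negatives will be retested in IL3-deprived Ba/F3 cells before classification, as activity often depends on the model.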